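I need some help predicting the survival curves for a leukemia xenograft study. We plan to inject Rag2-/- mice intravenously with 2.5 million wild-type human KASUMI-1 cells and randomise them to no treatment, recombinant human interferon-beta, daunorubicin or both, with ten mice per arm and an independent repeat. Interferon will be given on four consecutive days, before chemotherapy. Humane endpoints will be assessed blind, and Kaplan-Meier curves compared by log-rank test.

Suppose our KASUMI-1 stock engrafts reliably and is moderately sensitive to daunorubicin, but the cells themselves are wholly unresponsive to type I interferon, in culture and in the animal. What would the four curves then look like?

With the leukemia cells unable to respond, interferon could only change survival through the mouse, so that is the route I would examine. Rag2-/- mice lack mature T and B cells but retain NK cells and macrophages. If your interferon activated these, or altered the marrow niche, you could see a benefit and mistake it for direct action on KASUMI-1.

However, type I interferons are strongly species-restricted, and human interferon-beta is far less potent on mouse receptors than mouse interferon-beta is. Very high doses may produce some signalling, but to separate the curves it would have to remove a substantial fraction of the leukemia. Even halving the burden buys only about one doubling time, roughly a few days in a disease that runs for weeks. Four days of a short-lived, poorly matched cytokine is unlikely to achieve that much.

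I also considered whether pretreatment could change daunorubicin's effect, by altering its clearance or making normal marrow more vulnerable. That needs substantial signalling through the same mouse receptors, so it is unlikely for the same reason. Sensitising the leukemia itself is excluded by your premise.

I would therefore expect the four curves to form two pairs. Untreated and interferon-only mice should overlap and reach their endpoints first. Daunorubicin and combination mice should overlap further to the right, with a modest survival extension and most animals eventually succumbing, given only moderate drug sensitivity. Log-rank tests should show no reproducible difference within either pair, while the daunorubicin benefit should separate the pairs if it is large enough to detect with ten mice per arm. Interferon should add nothing, either alone or before chemotherapy.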